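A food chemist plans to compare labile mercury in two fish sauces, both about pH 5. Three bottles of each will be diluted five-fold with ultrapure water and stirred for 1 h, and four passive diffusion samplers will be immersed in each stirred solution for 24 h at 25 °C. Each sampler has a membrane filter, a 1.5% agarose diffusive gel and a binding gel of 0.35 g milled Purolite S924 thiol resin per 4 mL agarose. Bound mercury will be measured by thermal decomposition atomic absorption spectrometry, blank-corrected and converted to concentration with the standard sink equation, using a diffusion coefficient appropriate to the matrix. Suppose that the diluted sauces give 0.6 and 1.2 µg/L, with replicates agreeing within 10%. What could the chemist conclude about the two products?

The first thing I'd consider is whether acidity could weaken capture. At pH 5 the resin's thiols are mostly protonated, but mercury binds sulfur so strongly that it displaces those protons even in much more acidic solutions. Mild acidity also helps keep mercury dissolved. Binding would have to weaken by orders of magnitude before the resin stopped acting as a sink, which is implausible here. The sauces also share a pH, so acidity is a poor explanation for a twofold difference.

Salt, amino acids and peptides deserve more thought, because they complex mercury and can slow its passage through the gel. That would bias a calculation based on a simple salt solution, but your coefficient is appropriate to the matrix. Any remaining difference in transport would have to approach twofold to erase the contrast, which is unlikely for similar sauces at the same dilution. Mercury held too tightly to reach or bind the resin falls outside the labile fraction you set out to measure.

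Depletion or saturation is also unlikely to matter. Assuming ordinary sampler dimensions, each clears roughly 10 to 30 mL of solution in a day and collects around 5 to 40 ng of mercury. That is far below the resin's capacity, and four samplers would barely deplete a litre or two of solution.

You can conclude that the second product has about twice the labile mercury of the first under these conditions, a difference well beyond the replicate scatter. Correcting for the five-fold dilution gives about 3 and 6 µg per litre of original sauce. Report these as sampler-labile mercury measured after dilution, for the bottles tested. They do not by themselves establish total mercury, the methylmercury share or dietary risk, but the comparison you planned stands.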